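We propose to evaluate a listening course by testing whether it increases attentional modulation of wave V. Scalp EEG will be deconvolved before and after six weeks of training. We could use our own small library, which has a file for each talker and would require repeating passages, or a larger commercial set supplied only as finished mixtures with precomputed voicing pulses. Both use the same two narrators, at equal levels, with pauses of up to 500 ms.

Review. The outcome is a small, early signal, but the intervention could also change a much larger, later one. Because deconvolution smears slow activity across lags, improvement in the later process can be recorded as improvement in the earlier one.

Both sets contain pauses long enough to evoke large cortical offset and onset responses. These depend on attention, and they create a slow shift that crosses zero lag and underlies wave V. If the course changes how people attend, it may change that shift, so subtracting the first visit will not reliably cancel it. The applicants could claim brainstem plasticity from purely cortical learning.

I recommend their own library. Separate files reveal exactly when each talker is silent, which a mixture conceals and voicing pulses cannot distinguish from unvoiced speech. They should mark silences exceeding 490 ms in both files, zero the EEG during either talker's marked silences, and derive both responses from that same recording with its timing preserved. Baselines should agree at long negative lags before peaks are compared.

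The repetition is also an advantage, because two stories from one narrator can produce quite different amplitudes. At each visit, every passage should be presented once as the target and once as the competitor, with order counterbalanced.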